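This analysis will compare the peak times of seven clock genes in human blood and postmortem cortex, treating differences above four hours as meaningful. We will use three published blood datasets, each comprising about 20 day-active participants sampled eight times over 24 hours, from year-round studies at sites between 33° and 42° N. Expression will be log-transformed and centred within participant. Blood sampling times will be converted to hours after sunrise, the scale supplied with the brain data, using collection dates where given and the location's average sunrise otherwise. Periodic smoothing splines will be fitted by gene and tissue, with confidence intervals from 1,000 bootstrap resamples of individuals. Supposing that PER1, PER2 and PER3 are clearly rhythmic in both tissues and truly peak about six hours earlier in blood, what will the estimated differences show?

Any error in assigned sunrise shifts a participant's whole series by the same amount, so we need to know how large the error from using an average could be. At 33° to 42° N, sunrise departs from its annual mean by at most roughly one to one and a half hours. Because the studies ran year-round, early and late errors will largely cancel across participants, slightly broadening the fitted curves while barely moving their peaks. Samples with collection dates are unaffected. Even if every sample were mistimed by the seasonal extreme in the same direction, a six-hour difference would shrink only to about four and a half hours.

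About 60 participants sampled eight times should locate clear blood rhythms well, so the bootstrap intervals will probably depend more on the brain data, where each donor contributes one time point. The estimated differences should show PER1, PER2 and PER3 peaking about six hours earlier in blood than in cortex, exceeding our four-hour threshold.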